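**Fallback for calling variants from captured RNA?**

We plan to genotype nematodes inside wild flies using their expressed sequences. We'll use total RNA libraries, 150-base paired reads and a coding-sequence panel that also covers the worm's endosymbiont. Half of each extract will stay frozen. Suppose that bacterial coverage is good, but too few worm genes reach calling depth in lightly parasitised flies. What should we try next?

**Best answer**

Both targets depend on the same enrichment, and it's tempting to take one's success as proof that the other merely needs more input. But a plentiful contaminant can burden targets unequally, and scaling up buys more of it too. Your worm reads may be largely rRNA, leaving variants in quieter genes uncalled.

Even with bacterial reads at 90% coding, a nematode may still need poly(A) selection before capture. Allow for 20-30% of its mapped reads being coding without selection, the low end in light burdens, and about 50% with it. Reports from other labs are mixed, so diagnose first.

Remap against fly, worm and bacterium together, retaining multimappers. If rRNA dominates, rebuild the worm libraries from the frozen halves with poly(A) selection, then capture again. Screen the baits against worm and fly rRNA too, but since the cause is unknown, don't count on that alone.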